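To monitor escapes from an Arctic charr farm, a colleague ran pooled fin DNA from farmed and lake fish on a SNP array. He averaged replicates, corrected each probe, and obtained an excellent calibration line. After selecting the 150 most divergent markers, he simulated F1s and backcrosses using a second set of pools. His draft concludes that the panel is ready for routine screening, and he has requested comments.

The draft probably overstates the panel's power. Array estimates from pools can make populations look more different than they are. Random error raises Fst, and rare shared alleles may vanish when estimates are clipped to 0 or 1. A high r² can conceal this, particularly for a line forced through the origin. The second set of pools has the same weaknesses as the first.

I recommend five steps before resubmission.

1. Measure the excess. Type some charr both individually and in pools, ideally fish that were not used for probe calibration. Calculate Fst against the same comparison population both ways, across the genome and for the 150 markers.

2. Allow for missed alleles. Replace pooled values of 0 with ε and values of 1 with 1 − ε. Begin at ε = 0.025, then refine it from the individually determined frequencies of alleles that the pools called absent.

3. Bring the parents closer. For every resulting frequency f, draw from Beta(kf, k(1 − f)), initially with k = 200. Retain the first draw that is closer than f to the other population's frequency. Treat both farm and lake this way, because both were pooled. The direction is essential, since accepting draws on either side would merely add noise.

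4. Recompute panel Fst. It should decline by at least the panel excess found in step 1. If it does not, lower k and repeat. Then simulate and classify the hybrids again.

5. Repeat the simulation with farm strains and lakes that had no role in choosing the markers, because selection creates its own optimism.

The revised draft should describe this as a conservative heuristic, so far assessed only with simulated hybrids, and should not present the adjusted frequencies as unbiased. Evidence on the size of the inflation is narrow, which makes his own paired measurement essential.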